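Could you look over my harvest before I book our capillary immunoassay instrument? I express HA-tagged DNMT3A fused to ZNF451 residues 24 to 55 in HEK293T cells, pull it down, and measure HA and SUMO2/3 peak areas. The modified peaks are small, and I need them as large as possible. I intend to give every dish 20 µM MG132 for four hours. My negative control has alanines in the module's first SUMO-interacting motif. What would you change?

Harvest without MG132, and mutate the second motif in your control as well. Blocking the proteasome could shrink your peaks, most likely because conjugates piling up elsewhere use the free SUMO2/3 your fusion needs. Your present control may retain activity in cells and give a falsely high baseline.

Collect untreated dishes 24 to 48 hours after transfection, with 20 mM N-ethylmaleimide in the cold lysis buffer to stop SUMO proteases. For each pull-down, divide the SUMO2/3 peak area by the total HA area. Run unfused DNMT3A and a noncleavable DNMT3A-SUMO2 standard alongside. To confirm the peaks' identity, block SUMO activation in a spare dish with 5 µM ML792 for four hours and look for their loss.

Labs disagree about the MG132 effect, and your protein might really be degraded after modification. Find out by comparing vehicle, MG132, cycloheximide and both drugs, starting cycloheximide at 30 µg/mL half an hour early. If your ratio and free SUMO2/3 both drop while total fusion stays level, suspect a SUMO shortage.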